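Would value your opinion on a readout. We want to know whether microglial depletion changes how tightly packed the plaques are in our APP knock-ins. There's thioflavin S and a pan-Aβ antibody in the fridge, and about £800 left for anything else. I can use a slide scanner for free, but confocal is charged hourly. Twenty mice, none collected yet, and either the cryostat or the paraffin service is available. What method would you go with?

I'd double-stain cryostat sections with thioflavin S and your pan-Aβ antibody, image them on the slide scanner, and measure the fraction of each plaque's area that is thioflavin positive. Frozen sections suit this because Aβ staining in paraffin usually needs formic acid, which destroys thioflavin binding.

Perfuse with PBS, fix for 24 hours in 4% PFA at 4°C, sink in 30% sucrose, and cut at 20 µm to limit out-of-focus haze. Take about six matched sections per mouse. Start with the primary at 1:500 to 1:1000 overnight and a far-red secondary, then apply filtered 0.01 to 0.05% thioflavin S in 50% ethanol for eight minutes and rinse in 50% ethanol. Leave out DAPI, since thioflavin bleeds into that channel. Pilot this on spare tissue, checking the scanner's filters and that the cores don't saturate.

Scan at 20x with fixed exposures and both groups in every staining batch. In QuPath, outline plaques on the antibody channel and measure thioflavin within them, blind to treatment. Aim for at least 100 plaques per mouse, with the mouse as your replicate. Report core area, total area and plaque number alongside the ratio, and compare plaques of similar size, because depletion can also change how many form. Exclude vascular amyloid or score it separately, as it can increase after depletion.

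Spend the money first on an Iba1 antibody and secondaries, since you need to confirm depletion in every animal. The remainder can buy a few confocal hours to check core shape and edge sharpness in a blinded subset. Make confocal the main readout only if the pilot shows that the scanner can't resolve the cores, which is more likely in NL-G-F, where they are small.

Paraffin is better if collections will be very spread out or you can't spare the cutting time, but you may then need adjacent sections and regional ratios. For that route, fix for a day in Bouin's or Davidson's fluid, because PFA followed by formic acid can make knock-in plaques look artificially diffuse in paraffin sections. The effect may vary with line and antibody, so first compare with PFA in paired hemispheres from a few spare mice, checking thioflavin and Iba1 too. Either way, freeze the other hemisphere of each study mouse unfixed, so that you can measure soluble and insoluble Aβ later.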